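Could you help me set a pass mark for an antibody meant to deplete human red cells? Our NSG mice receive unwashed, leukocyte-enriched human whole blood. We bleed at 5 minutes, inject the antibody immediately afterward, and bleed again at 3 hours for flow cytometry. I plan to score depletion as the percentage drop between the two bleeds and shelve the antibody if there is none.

Score the antibody against concurrent isotype controls given the same blood and dose. At 5 minutes, some human cells are already sequestered, and their apparent return tends to lift controls above 100% by 3 hours. A flat result could therefore conceal real depletion, and your rule would discard a working antibody.

For each mouse, calculate R = 3-hour frequency ÷ 5-minute frequency. Then estimate depletion as 1 − (mean treated R ÷ mean control R). The rise is variable and thinly documented, so measure it in your controls before fixing a pass mark.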